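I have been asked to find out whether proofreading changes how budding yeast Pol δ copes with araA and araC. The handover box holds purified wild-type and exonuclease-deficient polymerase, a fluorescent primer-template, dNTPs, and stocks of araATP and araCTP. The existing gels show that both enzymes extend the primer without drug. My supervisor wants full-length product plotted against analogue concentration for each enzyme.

Do I need to arrange for drug activation? In living yeast on defined medium without thiamine, adenine, uracil and leucine, araA and araC get in but largely miss their first phosphorylation, which human adenosine kinase plus deoxycytidine kinase can supply. My stocks, however, are already triphosphates, and they go straight to purified polymerase. Those kinases would have nothing to contribute. I will run ordinary primer extensions, matching enzyme activities without drug, holding dNTPs constant and titrating each analogue. Then I will normalise full-length product to each enzyme's untreated lane.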